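Diaminopropane is meant to tie acetoacetate-bearing polymer chains into a network. I read that adding plenty actually lowers the softening temperature, probably because half-attached linkers close into rings. The nitrogen content can look right all the while.

My other reading concerned starting DNA replication simultaneously in fly salivary glands with a heat-triggered gene. The customary 37 °C scatters the start more than 35 °C does, probably through uneven recovery of transcription. Both methods deliver the input successfully, yet give a worse product when pressed.

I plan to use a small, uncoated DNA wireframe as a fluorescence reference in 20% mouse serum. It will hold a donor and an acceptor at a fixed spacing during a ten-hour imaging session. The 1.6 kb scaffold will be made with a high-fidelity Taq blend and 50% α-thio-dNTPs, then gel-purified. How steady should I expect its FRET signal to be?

I too am choosing a high setting on the assumption that more works better. My thio share matches the linker dose or the temperature, and a good PCR band could reassure me as falsely as the nitrogen does. At 50%, wireframes misfold and degrade readily, possibly from weakened pairing. I should expect falling FRET, which I might blame on the microscope.

The known optimum is about 15–20%. Folding is already impaired at 35%, and adding staples doesn't visibly help. I'll use 40 µM thio and 160 µM normal nucleotide for each base, and check folding by microscopy. That should lift ten-hour survival from a quarter to about half, so I'll still need fresh reference aliquots during the session.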